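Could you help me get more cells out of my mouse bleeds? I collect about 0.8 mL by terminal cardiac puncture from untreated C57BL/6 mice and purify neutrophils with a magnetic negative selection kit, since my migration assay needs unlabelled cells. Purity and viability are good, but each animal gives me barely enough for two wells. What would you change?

Most people would add slow washing spins, but these remove only free platelets. Mouse neutrophils often carry bound platelets, and those aggregates are probably discarded during selection. Deplete platelets in the donor instead. With ethics approval, inject anti-GPIbα antibody, about 2 µg/g intravenously, several hours to a day before bleeding. Handle the mice gently, confirm by CD41 staining that platelets have fallen by more than 90%, and run your kit. Yield may double or triple, but evidence is thin, so first compare recovery, activation and migration against isotype-treated controls.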